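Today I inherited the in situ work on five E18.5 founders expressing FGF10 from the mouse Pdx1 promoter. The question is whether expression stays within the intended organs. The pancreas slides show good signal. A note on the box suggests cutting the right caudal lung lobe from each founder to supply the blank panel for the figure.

That panel has to come from a nontransgenic sibling. With this cargo, lung is somewhere I should anticipate signal: its fleeting early Pdx1 activity can persist, probably because FGF10 preserves the expressing progenitors. Around half of founders may have deformed lungs. Nor would an empty caudal lobe clear the organ, since a different lobe could be the only one involved. I'll probe every lobe from all five animals, stepping through each block for small bright clusters, and score them individually before calling anything restricted.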